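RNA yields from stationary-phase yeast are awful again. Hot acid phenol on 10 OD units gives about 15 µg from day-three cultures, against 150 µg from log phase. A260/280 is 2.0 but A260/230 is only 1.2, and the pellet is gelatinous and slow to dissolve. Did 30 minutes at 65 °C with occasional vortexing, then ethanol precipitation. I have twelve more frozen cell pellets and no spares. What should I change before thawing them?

I would add bead beating and a lithium chloride precipitation, and try both on one pellet first. Day-three cells have tough walls that resist hot phenol, and their glycogen and other polysaccharides precipitate in ethanol, which fits your gelatinous pellet and low A260/230. They also contain several times less RNA than log-phase cells, so 30 to 50 µg would be a good result.

Before thawing anything, test the cleanup on your existing RNA. Add LiCl to 2.5 M, leave it at −20 °C for at least an hour, spin at full speed for 20 minutes at 4 °C, and wash twice with 70% ethanol. Keep the RNA above roughly 200 ng/µl for good recovery. You want a pellet that dissolves readily and an A260/230 near 2. Check integrity on a gel and quantify with an RNA dye, since contaminants can distort absorbance.

For the extraction, add 400 µl of TES (10 mM Tris pH 7.5, 10 mM EDTA, 0.5% SDS), 400 µl of acid phenol and about 300 µl of 0.5 mm glass beads directly to the frozen pellet in a phenol-safe screw-cap tube. Beat for three 45-second rounds with a minute on ice between them, then shake at 65 °C for 30 minutes. Chill, spin, and re-extract the aqueous phase with acid phenol and then chloroform, staying clear of the interface. Precipitate with ethanol, dissolve in 100 µl of water, and follow with LiCl.

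LiCl recovers tRNAs and other small RNAs poorly, so if you need those, use a silica column with a small RNA protocol. A column is also the fallback if the gel persists. If yield stays low, beat for longer or grind under liquid nitrogen. Avoid zymolyase, which works poorly on these walls and lets expression change during digestion.

Ideally, practise on a fresh three-day culture, checking breakage under the microscope on a phenol-free aliquot. Then process all twelve identically. Even 15 µg of clean RNA is ample for RNA-seq or qPCR.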